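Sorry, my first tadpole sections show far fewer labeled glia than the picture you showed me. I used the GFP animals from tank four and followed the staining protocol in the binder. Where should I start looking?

No need to apologize, this is common on a first run. Start by looking at a few live, anesthetized tadpoles from tank four under the fluorescence scope. Expression can vary a lot between siblings and with age, so pick bright ones and check that their stage and label match the picture. If they're all dim, try another clutch.

Then look at the nuclear stain in your existing sections. If there are few nuclei along the nerve, you may just have grazed it, so try neighboring sections. Take a z-stack too, since a projection shows many more cells than a single plane.

If the animals are bright and the nerve is there, suspect the staining. Fixation dims GFP, so confirm that you used anti-GFP with a matching secondary. Labeling only at the cut surfaces means poor penetration, which longer incubation with about 0.3% Triton should help. Weak labeling throughout suggests tired antibody or overfixation, so try a fresh aliquot and one to two hours in fresh 4% PFA at room temperature.

If this is sox10-GFP in the Xenopus olfactory nerve, even a good stain may show only a few round, mostly superficial cells. That varies between labs, so check a neighboring section with vimentin, which shows the elongated ensheathing cells the reporter can miss.

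For the next run, stain a known good section alongside yours, which will separate a tissue problem from a staining problem. Keep your current slides cold and dark, and bring me the raw images if it still looks sparse.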